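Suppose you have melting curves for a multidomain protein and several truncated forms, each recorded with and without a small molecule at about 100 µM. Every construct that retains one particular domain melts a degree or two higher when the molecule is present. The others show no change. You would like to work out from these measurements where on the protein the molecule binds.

Begin with the unfolding equilibrium. At free concentration C, one site on the folded protein adds RT ln(1 + C/Kd) to the unfolding free energy, where RT is the gas constant times absolute temperature. Independent sites add their contributions, so many weak contacts can raise the melting temperature (Tm) as much as one pocket. Both effects repeat, grow with dose, and vanish with the domain that carries them. Truncation therefore cannot distinguish them.

It follows that you must measure what nonspecific contact does to every construct. Using about 7.5 µM protein in matched buffer and DMSO, run vehicle, compound, a known ligand, and the detergent CHAPS at the compound's concentration, well below its micelle threshold. Compute ΔTm = Tm(additive) − Tm(matched reference), with replicate errors. If detergent reproduces the pattern, the scans cannot establish a site.

Binding to unfolded protein contributes with the opposite sign, so detergents can also lower Tm. Published experience is uneven, and you should determine direction and magnitude under your own conditions instead of borrowing a cutoff.

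A filled pocket is unavailable, so also test compound with saturating known ligand. An added shift suggests contact elsewhere, whether specific or not.

The property that separates the two models is that a single site fills. Record surface plasmon resonance responses over twofold dilutions from about 200 µM, as solubility allows, with the known ligand as a positive control. Fit response = Rmax × C/(Kd + C). Because response tracks mass, one site requires Rmax ≤ immobilized protein response × (compound molecular weight/protein molecular weight). A curve that climbs past this without leveling argues against one site. Check stoichiometry by titration calorimetry with dilution heats removed, noting that weak binding can look featureless unless protein concentration far exceeds Kd.

Hence, assign the domain only when saturation, stoichiometry, and truncations agree. Detergent-like shifts without saturation support only a domain-dependent interaction, with no specific site evident over that range.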